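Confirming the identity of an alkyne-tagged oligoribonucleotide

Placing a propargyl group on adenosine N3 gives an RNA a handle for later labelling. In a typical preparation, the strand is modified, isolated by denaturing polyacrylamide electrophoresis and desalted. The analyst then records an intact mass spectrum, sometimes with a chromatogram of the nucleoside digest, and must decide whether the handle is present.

Judge gel-purified material against the parent mass plus 28.03 Da. The familiar propargyl increment of 38.02 Da applies to the fresh reaction mixture. During purification, the alkylated ring opens by hydrolysis to a formamide (+56.03 Da), which goes on to shed its formyl group. What remains is a stable aminoimidazole bearing a working alkyne, although its mass is easily misread as dimethylation or formylation.

To establish the assignment, compare unmodified, crude and purified RNA. The product should become 10 Da lighter on purification, yet still give a gel shift after copper-catalysed coupling to biotin azide. In digests, look for the positive ion at m/z 296.13. The UV chromatogram is a poor guide, since this nucleoside seems to absorb weakly at 260 nm and may run beneath guanosine.

Conversion appears essentially complete for propargyl, whereas N3-methyl and N3-allyl RNAs can retain all three forms. The mechanism rests on indirect evidence from short RNAs, and its rate is unmeasured. After any other workup, therefore, check for +38, +56 and +28 Da.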